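When a small share of normal activity produces the full response, a large loss can pass unnoticed.

Platelets spreading on coated glass illustrate this. Slightly inhibiting the motor protein myosin greatly reduces their pull, yet their outlines hardly change, probably because a little myosin activity suffices to organise the cell.

Yeast provide another example. They make far more of the carrier Pex7 than they need to bring proteins into peroxisomes, so a transport mutant can deliver cargo normally. Its defect appears when the carrier is reduced to a level that still serves wild type.

Exercise.

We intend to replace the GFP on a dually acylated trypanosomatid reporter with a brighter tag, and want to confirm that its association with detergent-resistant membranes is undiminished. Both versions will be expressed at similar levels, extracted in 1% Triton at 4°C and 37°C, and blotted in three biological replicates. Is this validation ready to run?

Solution. Equivalence is being judged where the outcome has stopped responding to strength, so unequal constructs can look alike. The cold pellet corresponds to platelet shape or cargo delivery, because modest association can be enough to produce it. At 37°C both versions should dissolve whatever their strength. A damaging tag could thus be accepted.

The yeast remedy transfers best: make the test just demanding enough that the normal version still passes. Here that means adding an intermediate extraction temperature. Begin at 20°C and adjust until the original reporter is just starting to dissolve. Fix that temperature, extract both versions for ten minutes, and compare pellet/soluble ratios. A lower ratio for the new version, only at this temperature, means weakened association.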